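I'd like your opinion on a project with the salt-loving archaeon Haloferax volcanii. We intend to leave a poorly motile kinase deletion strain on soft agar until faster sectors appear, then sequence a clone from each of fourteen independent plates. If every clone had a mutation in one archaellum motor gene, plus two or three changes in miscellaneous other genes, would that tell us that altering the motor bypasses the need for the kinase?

It would make the motor gene a candidate, but you could get the same result if motor changes simply help any Haloferax cell spread on your plates. Comparing the clones with their parent cannot separate those explanations.

The known example is bacterial. In Listeria monocytogenes EGD-e, motile escapers of an rsbX deletion have mutations in the flagellar switch gene fliM, and so do wild-type edge isolates. Each escaper also has a lesion somewhere in the SigB stress pathway, and those lesions are probably the suppressors. Your organism may behave differently, so here is how I would check.

First, and above all, give wild type the same opportunity to evolve. Start several separate colonies of the strain with its kinase intact, use the same agar, salts, temperature and incubation time, and pick the edges in the same way. An unselected stock won't do.

Second, sequence the motor gene in those isolates for a quick answer. Follow with whole genomes, alongside your fourteen clones and both parents.

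Third, count any new change in that gene, even at a different residue. Finding such changes means that it mutates without the kinase defect. Finding none points toward a role specific to your mutant, though only weakly with a handful of controls.

Fourth, take the miscellaneous changes seriously. Include large deletions, assign everything to pathways, and ask whether rarely hit genes converge on something that would make up for the kinase. If the motor gene is hit in wild type, lower its rank but leave it in, as a true suppressor can help both backgrounds.

Finally, make three derivatives of the unselected deletion strain: one with a motor allele, one with the best pathway allele, and one with both. Add the motor allele to wild type too. Measure halos before spontaneous sectors can arise.

Claim a motor bypass if that allele alone restores motility at this early reading. Otherwise, credit the pathway allele or the pair, whichever does.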